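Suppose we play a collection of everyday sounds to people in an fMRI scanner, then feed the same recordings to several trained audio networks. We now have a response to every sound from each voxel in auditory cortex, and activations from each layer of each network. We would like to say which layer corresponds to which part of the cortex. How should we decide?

You might choose one score, find the winning layer, and bootstrap over listeners. But every resample inherits your score. A winner can replicate almost perfectly and still move when you score it differently.

So choose twice. First, predict each voxel from each layer with cross-validated ridge regression, and take the region's median best layer. Second, use representational similarity analysis, or RSA. Compute one minus the Pearson correlation between patterns for every sound pair, and pick the layer whose dissimilarities have the highest Spearman correlation with the region's. Regression can ignore features the brain lacks, whereas RSA counts them against the layer. Neither is established as correct.

Keep networks that beat a spectrotemporal filterbank, convert their winners to depth, (index − 1)/(number of layers − 1), and average over listeners.

Now comes the crucial comparison. Across network-region pairs, correlate depths between metrics, then between halves of your listeners within each metric. If the halves disagree, you have noise. If they agree far better than the metrics do, more listeners are unlikely to help. Claim only what survives both metrics, which may be just the order of the regions.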